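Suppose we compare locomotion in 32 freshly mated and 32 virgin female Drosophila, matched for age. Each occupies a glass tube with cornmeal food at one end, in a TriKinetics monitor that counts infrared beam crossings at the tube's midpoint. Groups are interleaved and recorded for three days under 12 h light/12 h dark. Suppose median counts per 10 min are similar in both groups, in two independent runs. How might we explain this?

Let's draw the tube, with food at one end and a beam halfway along. We get a count only when a fly passes that spot. A fly pacing the full length scores well, while one walking busily around the food scores zero, just like a sleeping fly.

Would that blind spot affect both groups equally? Probably not. Mating, largely through sex peptide, increases feeding and egg laying and tends to reduce daytime rest. Cornmeal food supports both feeding and laying, so we expect much of a mated female's extra activity to occur at that end. How much could we miss? In a typical tube, the beam is roughly two to three centimetres from the food, or about ten body lengths. She could add hours of short walks there without adding a count, or make up for her time at the food with more frequent crossings while away. That is ample to hide a real difference, and a second run would share the same blind spot.

We should also look at our summary. Flies are active in bursts around dawn and dusk, and many ten-minute bins contain few or no crossings. A median across bins could therefore miss a change confined to the siesta. This matters much less if we took the median of each fly's average, and we can check it with the existing data.

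So we can conclude that typical midpoint crossing rates are similar, but we cannot conclude that locomotion is unchanged. The likeliest explanation is that mating changes where and when females move in ways this measure captures poorly. We should plot hourly counts, separating day from night, then use video tracking in the same tubes to measure distance walked, time moving and position. We expect mated females to spend more time active near the food, but only tracking will tell us whether they walk farther overall.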